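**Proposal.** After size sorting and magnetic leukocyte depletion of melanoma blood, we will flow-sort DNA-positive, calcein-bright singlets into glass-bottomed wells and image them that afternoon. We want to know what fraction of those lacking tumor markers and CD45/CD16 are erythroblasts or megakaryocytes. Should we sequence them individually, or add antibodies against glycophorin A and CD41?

**Review.** Unlabelled objects left by negative selection make me ask whether they are cells at all, since anything stripped of its surface evades both removal and staining. After this enrichment, bare nuclei can far outnumber erythroblasts, and must ordinarily be scored as concanavalin A-positive, lineage-negative events.

For that to mislead you, however, DNA alone must qualify an event as a cell. Your sort also demands bright calcein, which is retained only within an intact plasma membrane. Bare nuclei won't enter the population you are describing.

Use the antibodies, which answer the question more cheaply. Score erythroblasts by glycophorin A and megakaryocytes by continuous CD41 membrane staining with matching morphology. No lectin is needed.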